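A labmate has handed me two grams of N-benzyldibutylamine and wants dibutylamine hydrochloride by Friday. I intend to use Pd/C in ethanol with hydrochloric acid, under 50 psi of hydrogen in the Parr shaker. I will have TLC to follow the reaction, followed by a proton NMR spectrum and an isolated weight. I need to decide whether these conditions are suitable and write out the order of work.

Pd/C with HCl makes me think of 7′-nitronaltrindole, which gives a monochlorinated amine byproduct when hydrogenated in HCl buffer. How that happens is unsettled. One proposal needs a phenol ring, and the other needs the hydroxylamine formed from an aromatic nitro group. I am removing a benzyl group from a simple alkylamine that has neither a phenol nor a nitro group, so the ordinary conditions are suitable.

First, I will dissolve the two grams, about 9.1 mmol, in roughly 30 mL of ethanol and add one equivalent of aqueous HCl. Protonation limits the amine's tendency to poison palladium and gives me the salt I need.

Second, I will inspect the pressure bottle, flush it with nitrogen, and add about 200 mg of water-wet 10% Pd/C, followed by the solution. Dry catalyst can ignite solvent vapor.

Third, with the shield in place, I will purge with nitrogen and then hydrogen, pressurize to 50 psi, and shake at room temperature until uptake stops.

Fourth, I will vent and purge with nitrogen before sampling. I will basify a small aliquot and compare it with the starting amine by TLC, using a stain because the product will not show under the UV lamp. If starting material remains, I will continue hydrogenating.

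Fifth, I will filter through Celite and rinse with ethanol, never drawing the cake dry. The spent catalyst will go under water in its own waste container.

Finally, I will evaporate the solvent and the toluene formed, wash the salt with ether, and dry it to constant weight. In the NMR spectrum I will look for intact butyl signals and the loss of the benzyl signals.

This job calls for no change of acid or extra screening. I will book the shaker and run it with HCl.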